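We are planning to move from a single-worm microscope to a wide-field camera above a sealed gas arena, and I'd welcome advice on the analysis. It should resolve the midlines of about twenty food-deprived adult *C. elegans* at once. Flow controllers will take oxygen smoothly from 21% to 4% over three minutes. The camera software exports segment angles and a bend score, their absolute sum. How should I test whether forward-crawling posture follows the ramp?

Work from the exported signed angles. On a ramp like yours, food-deprived worms crawling forward lose undulation and gain turning, while the bend score moves only a little, most likely because the two changes offset each other. Filming more worms will not make that score tell you which kind of bending changed.

First select forward runs, discarding frames where coiling spoils the midline. Pool wild-type postures and compute their principal components, known as eigenworms. Keep this one set for baseline and ramp alike.

The essential step is to rebuild every frame twice. Remove each angle's mean over time, project onto the eigenworms, and reconstruct once with the leading pair for undulation and once with all the others for turning. Put the means back after reconstructing. Add up the absolute angles in each version to get its amplitude. Calculate both directly, since they generally won't sum to the bend score.

Align the tracks to ramp onset and count each worm as one replicate. Report the averaged undulation, turning and bend score side by side across the three minutes.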